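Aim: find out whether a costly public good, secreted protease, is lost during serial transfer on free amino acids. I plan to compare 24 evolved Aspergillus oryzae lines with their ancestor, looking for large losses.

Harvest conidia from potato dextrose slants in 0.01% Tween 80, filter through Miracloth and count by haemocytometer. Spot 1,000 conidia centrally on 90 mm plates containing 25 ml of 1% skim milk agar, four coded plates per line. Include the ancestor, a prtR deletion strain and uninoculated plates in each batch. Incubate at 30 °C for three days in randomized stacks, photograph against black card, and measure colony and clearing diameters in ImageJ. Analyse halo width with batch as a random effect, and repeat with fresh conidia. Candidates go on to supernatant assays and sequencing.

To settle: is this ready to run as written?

A halo records how far casein digestion has run ahead of the fungus, so it helps to consider what sets each boundary. Filtered, counted conidia give comparable starting points, and any enzyme carried over from the slants should be slight beside three days of secretion. Fixed agar volume keeps the casein load consistent. Acid production can alter milk opacity, but the prtR deletion gives a reasonable indication of clearing unrelated to the main proteases.

Once secreted, protease digests casein both beneath the colony and beyond it. Halo width discards everything underneath. That matters for Aspergillus oryzae, whose margin can advance roughly several millimetres a day, comparable to the distance an enzyme diffuses through agar in that time. Nothing in your medium is intended to restrict spreading, so the mycelium may cover most or all of its own clearing. Even the ancestor could show only a thin rim, leaving little room to detect a large loss.

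Your controls would reveal that outright failure, but they would not resolve differences among the evolved lines. Serial transfer can readily alter germination, branching and radial growth. A faster spreading line could lose its halo while secreting normally, and a slow, compact line could retain one despite secreting much less. Recording colony diameter helps flag this, but neither subtraction nor a ratio recovers enzyme output, particularly when growth on milk itself depends on proteolysis. Your follow-up assays would remove false candidates, yet would never reach the losses that the plates missed.

I would make one change before running this: apply the supernatant assay to all 24 lines, the ancestor and the deletion strain, and let that choose the lines for sequencing. Measure casein digestion per unit of dry biomass, using an inducing medium in which the deletion strain also grows. The plates can remain as supporting evidence. I am fairly confident that halo width alone risks confusing altered spreading with lost secretion, though less sure how narrow your ancestor's halo will be.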